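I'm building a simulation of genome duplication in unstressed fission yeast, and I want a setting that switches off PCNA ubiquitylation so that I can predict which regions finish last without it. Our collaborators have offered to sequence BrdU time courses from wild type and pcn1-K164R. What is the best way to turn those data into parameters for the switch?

Calibrate the switch on rad18Δ, and ask for the rad18Δ K164R double mutant along with the two strains offered. Without damage, K164R slows replication overall and leaves less Polε on DNA. Removing the ubiquitin ligase Rad18 has neither effect, although it does hold back late-replicating regions. A switch fitted to K164R would build an exaggerated slowdown into every prediction.

Reports from different groups disagree, so verify this with independent cultures of the four matched strains. Fit replication curves in 300 bp bins, treating S-phase entry as a separate parameter. Then compare each bin across strains when the genome is 25%, 50% and 75% replicated. This exposes the regional lag that total BrdU misses. It gives relative timing, so don't enter it as a fork speed.

Keep only the portion of each delay found in both rad18Δ and K164R, and only where the double lags no more than K164R. Leave any K164R surplus out as unexplained. Tune the model to the retained delays, and name the switch "Rad18-dependent PCNA ubiquitylation".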